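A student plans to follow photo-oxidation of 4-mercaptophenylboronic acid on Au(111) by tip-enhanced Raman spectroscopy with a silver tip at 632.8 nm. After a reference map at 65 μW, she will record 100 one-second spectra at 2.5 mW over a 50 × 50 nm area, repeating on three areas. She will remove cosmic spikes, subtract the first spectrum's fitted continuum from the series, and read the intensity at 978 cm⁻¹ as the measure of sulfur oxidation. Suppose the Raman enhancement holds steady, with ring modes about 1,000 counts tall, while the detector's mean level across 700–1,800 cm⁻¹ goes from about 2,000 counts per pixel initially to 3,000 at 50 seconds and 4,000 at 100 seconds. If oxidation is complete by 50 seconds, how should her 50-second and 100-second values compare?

The intensity at 978 cm⁻¹ is the sum of the sulfur–oxygen band and the continuum beneath it. With oxidation complete and enhancement steady, the band itself should be equally tall at 50 and 100 seconds. Subtracting the first spectrum's continuum recovers that height only if the continuum stays constant.

Here it does not. The mean level rises by 2,000 counts across a window 1,100 cm⁻¹ wide. A few narrow bands about 1,000 counts tall contribute little to such an average, and product bands cannot explain continued growth after the reaction has finished. The rise must be mainly broad background.

Assuming the background near 978 cm⁻¹ roughly follows the mean, her subtraction leaves about 1,000 excess counts at 50 seconds and 2,000 at 100 seconds. If the true band height is S, she will read approximately S + 1,000 and S + 2,000. The difference is as large as an entire ring mode, and averaging three areas will not remove a drift they share. She should instead fit a baseline to each spectrum, or use flanking regions on both sides of the band, and measure the peak above it, which would recover the plateau.

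As planned, her 100-second value will exceed her 50-second value by roughly 1,000 counts, falsely suggesting continued oxidation when the two should be equal.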